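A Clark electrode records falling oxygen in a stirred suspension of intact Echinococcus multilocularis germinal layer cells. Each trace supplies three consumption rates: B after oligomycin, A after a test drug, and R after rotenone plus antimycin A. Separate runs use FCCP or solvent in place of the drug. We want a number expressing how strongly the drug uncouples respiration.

Write B = M + N, the mitochondrial and non-mitochondrial contributions. If the inhibitors block mitochondria completely, R = N, giving M = B − R. These cells, however, can respond to uncouplers without responding to the inhibitors. Only one laboratory has reported this, so compare verified stocks with vehicle. Without inhibition, R still includes mitochondrial consumption, and B − R becomes tiny or negative.

Provided N stays constant, it cancels in A − B. Dividing by the measured starting rate gives **(A − B) / B**, which you compare with both controls. Because a drug could also raise N, confirm depolarization with TMRE.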